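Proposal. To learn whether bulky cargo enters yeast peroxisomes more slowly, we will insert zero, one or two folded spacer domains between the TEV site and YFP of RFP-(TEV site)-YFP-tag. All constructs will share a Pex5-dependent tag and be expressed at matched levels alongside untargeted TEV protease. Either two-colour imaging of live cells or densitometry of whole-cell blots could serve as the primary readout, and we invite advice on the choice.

Review. The design sets a chemical change against a change of address, and densitometry sees only the former. It is valid if relocation ends the chemistry. Yet a gate wide enough for folded cargo may also admit an enzyme docked on that cargo, and products made beyond the gate are the same size as those made before it.

The very tolerance for bulk that you want to study probably lets TEV protease into peroxisomes with the reporter. Later cuts would inflate the apparent losses of your fastest construct. Since blots can obscure roughly tenfold differences between tags, I suspect that they could also flatten your series and suggest, falsely, that size is irrelevant.

Make imaging primary, because the compartment holding the RFP tells you whether import or cleavage happened first. Survey about a hundredfold range of protease, with a zero control, and compare constructs at a shared level where both RFP pools are measurable. Identify peroxisomes by YFP, and measure the background-corrected peroxisomal to cytosolic RFP brightness ratio, B. Estimate the fraction imported before cleavage as f = Bv/(Bv + 1 − v), with the peroxisomal volume fraction v near 0.0085, and plot these approximate values against cargo size.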